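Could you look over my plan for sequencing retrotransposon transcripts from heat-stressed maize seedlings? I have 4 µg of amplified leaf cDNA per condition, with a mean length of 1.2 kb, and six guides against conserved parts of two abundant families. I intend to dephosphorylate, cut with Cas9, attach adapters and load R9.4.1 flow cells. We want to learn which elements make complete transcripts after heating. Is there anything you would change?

Cap the existing 3′ ends with a dideoxynucleotide ahead of the phosphatase. Combine 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer. Allow two hours at 37 °C and 20 minutes at 75 °C, then purify on beads.

That input carries about 5 pmol of ends (3 × 2 µg ÷ 1.2 kb). Phosphatase spares their hydroxyls, which probably attach to adapters while leaving the motor strand unjoined. Under your current plan, expect most pores to hold unproductive adapter, even after Short Fragment Buffer washes.

Continue with dephosphorylation and cutting, but remove Cas9 before dA-tailing, since it hides one side of each break. Use thermolabile protease for 10 minutes at 56 °C, followed by 15 minutes at 70 °C, adjusted to your enzyme. This alone can roughly quadruple output.

Support comes only from human repeats, so pilot one maize sample. During its first half hour, lingering adapter points to unfinished capping, while vacant pores point to scarce adapted target.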